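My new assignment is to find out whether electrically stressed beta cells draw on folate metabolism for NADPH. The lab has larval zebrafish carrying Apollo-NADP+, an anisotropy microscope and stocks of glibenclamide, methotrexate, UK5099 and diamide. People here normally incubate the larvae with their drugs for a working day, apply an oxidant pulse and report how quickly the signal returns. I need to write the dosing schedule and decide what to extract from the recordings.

A quick version of this experiment could wrongly conclude that folate contributes nothing. If methotrexate goes in with the stressor, it has hours in which to inhibit NAD kinase as well as folate cycling. That may prevent the stress-induced NADP+ that I am trying to catch in its oxidised state. Cutting the whole incubation short could miss the adaptation, so the two drugs need separate clocks.

At five days post-fertilisation, I will start 20 µM glibenclamide eight hours before each fish's imaging slot. Seven hours in, I will add 50 µM methotrexate or vehicle. Other groups will get methotrexate for all eight hours, or 200 µM UK5099 for the last hour as a positive control for slow recovery. Unstressed controls, with and without methotrexate, complete the design. Each group needs 10 to 15 fish.

Recordings will cover five minutes at rest, five in 10 mM diamide and ten in washout. Those timings come from microfluidic perfusion, so I will verify that my setup gives a levelled-off drop and recovery within roughly five minutes without stress.

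The second trap is reporting speed alone. I will fit each phase independently and calculate r(20 min) − r(5 min), where r is anisotropy. Half-time will run from washout to the midpoint of that fish's actual recovery. Forcing a return to baseline would make an incomplete recovery look slow.

Stress should lengthen the half-time, and UK5099 should lengthen it further. Late methotrexate should instead leave stressed fish below baseline at a similar half-time, while co-treatment should remove that shortfall. A pilot will tell me its size.

Before believing any difference, I will check for comparable diamide drops in depth and speed, inspect raw baselines and confirm a flat trace from an unresponsive sensor. The NAD kinase account remains an inference until I measure NADP pools.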